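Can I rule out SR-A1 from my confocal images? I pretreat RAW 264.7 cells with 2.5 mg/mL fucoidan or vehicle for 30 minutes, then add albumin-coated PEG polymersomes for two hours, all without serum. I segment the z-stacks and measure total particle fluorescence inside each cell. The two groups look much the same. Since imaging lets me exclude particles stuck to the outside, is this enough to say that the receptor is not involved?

Not yet, because you also need images of particles without albumin. Under your conditions, fucoidan can drive bare polymersome uptake upward. Your cells might be losing receptor-mediated entry while gaining uptake for another, unexplained reason. Even perfect segmentation records only the total.

Repeat the experiment with bare and coated particles side by side, giving each fucoidan or vehicle. Use washed cells, keep serum out and fix the acquisition settings. For each independent culture, take the median intracellular intensity, subtract that of matching particle-free cells, and calculate R = fucoidan / vehicle. Test the interaction between coating and treatment on log intensities, counting cultures as your replicates.

If bare particles become brighter while coated ones stay level, you may have concealed blockade. If both respond alike, you have no evidence that albumin is recognized. You can quote R(coated)/R(bare), but don't convert it into a percentage entering through SR-A1, since equal enhancement is only an assumption.

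Finally, check viability and surface SR-A1 at that dose, and use a blocking antibody to test receptor identity.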